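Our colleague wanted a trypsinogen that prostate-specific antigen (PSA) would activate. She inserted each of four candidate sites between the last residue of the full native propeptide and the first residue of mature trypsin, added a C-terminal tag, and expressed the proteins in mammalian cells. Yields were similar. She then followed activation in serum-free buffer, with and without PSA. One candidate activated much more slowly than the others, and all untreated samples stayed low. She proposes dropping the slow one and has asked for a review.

Her reading is sound, and she should drop it.

A good site can score badly when it has been put in place of trypsinogen's acidic propeptide. Losing that segment can reduce both expression and activity after activation, so the scaffold's weakness gets blamed on the site. Low yield together with low activity per milligram is the warning, and the remedy is to restore the segment upstream and retest.

Here, however, every site was inserted after the complete propeptide. The segment is already present in all four proteins, and the intended cut exposes the mature N-terminus. The similar yields give no further reason to doubt the scaffold. Her time courses also show that the ranking does not rest on one badly chosen incubation time, and the buffer contains no serum inhibitors to block PSA.

Nothing needs rebuilding. She can rank the remaining candidates by activation speed and by activated Vmax divided by untreated Vmax, then confirm the winner's cut position by N-terminal sequencing as usual.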